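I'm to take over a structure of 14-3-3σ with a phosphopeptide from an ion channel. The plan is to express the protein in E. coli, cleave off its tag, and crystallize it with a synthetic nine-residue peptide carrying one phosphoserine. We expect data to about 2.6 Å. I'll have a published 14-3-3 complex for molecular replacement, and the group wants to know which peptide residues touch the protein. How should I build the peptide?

When would a published complex mislead me? With a peptide fused to 14-3-3σ and co-expressed with protein kinase A, an apparently phosphorylated linker serine can sit in a neighboring groove, running backwards. That takes a linker, though. My peptide is a separate molecule with a single phosphoserine, and nothing tethers it to the protein, so the usual approach is right. I'll solve the structure, put that phosphoserine in the phosphate pocket, and build outwards in the normal direction as far as the density goes. Then I'll refine and list the contacts.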